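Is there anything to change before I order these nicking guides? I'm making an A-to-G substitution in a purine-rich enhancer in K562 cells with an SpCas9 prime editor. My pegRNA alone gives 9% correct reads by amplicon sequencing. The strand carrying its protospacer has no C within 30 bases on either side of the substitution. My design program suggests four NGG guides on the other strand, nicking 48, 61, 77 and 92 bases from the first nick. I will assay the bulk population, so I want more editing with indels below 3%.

Those four are the right ones to test.

A list like yours can be incomplete when the program looks only for NGG. SpCas9 also recognizes NAG weakly, and an NAG beside the edit can support a PE3b guide, which matches the edited allele and nicks mostly after editing. Missing one can leave you accepting the indels from simultaneous nicks unnecessarily.

However, both PAMs need a G on the strand you are scanning. Your pegRNA strand has no C for 30 bases either way, and the substitution adds none, so the opposite strand has no G there. No guide with either PAM can overlap your edit. Ordinary PE3 is the sensible choice.

1. Clone the four guides. All fall within the usual range of about 40–100 bases, and either side of the pegRNA nick is acceptable.
2. Transfect each with the editor and pegRNA in replicate. Include untreated cells and cells given the editor and pegRNA without a nicking guide.
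3. Sequence an amplicon spanning both nick sites. Record the fraction of reads with indels and the fraction that are correctly edited and indel-free.
4. Using the latter fraction, calculate correction as (treated − baseline)/(1 − baseline), with untreated cells as the baseline.
5. Discard guides that exceed your 3% ceiling. Also discard any that fail to improve on the pegRNA alone, since a guide that does nothing will look clean.
6. Choose the remaining guide with the highest correction-to-indel ratio. If none remains, leave out the second nick.

If you end up with clean but insufficient editing, try adding a non-nicking guide with a 14–15-base spacer, about 30–60 bases from the pegRNA on either strand. Expect a modest gain, up to roughly double, and measure indels again.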